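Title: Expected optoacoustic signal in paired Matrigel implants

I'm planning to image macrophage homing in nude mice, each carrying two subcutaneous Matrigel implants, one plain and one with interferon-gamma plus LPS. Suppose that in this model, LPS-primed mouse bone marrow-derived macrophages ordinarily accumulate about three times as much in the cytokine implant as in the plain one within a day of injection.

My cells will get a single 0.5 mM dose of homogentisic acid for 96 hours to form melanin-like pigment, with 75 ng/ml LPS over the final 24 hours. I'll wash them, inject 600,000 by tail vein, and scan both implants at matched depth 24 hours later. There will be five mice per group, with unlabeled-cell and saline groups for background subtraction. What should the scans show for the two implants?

Let's write the signal as the number of cells arriving, times pigment per cell, times the light reaching them, and ask what each ingredient does to those terms.

We start with homogentisic acid. Besides forming pigment, it generates quinones and peroxide as it oxidises, so it could stress the cells. However, macrophages tolerate oxidants and ingested pigment fairly well, and washing removes the free compound and most loose polymer. Both implants also draw on one injected population, so modest losses or uneven loading affect both alike. To change the ratio, labelling would have to impair the response to inflammation specifically, and we have little reason to expect that. The LPS priming is already included in our threefold premise.

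Next come the implants. Matrigel, even with phenol red, absorbs little in the near infrared. Interferon-gamma and LPS will also bring in blood and host cells, which can raise absorption on that side, but the unlabeled and saline groups have the same inflammation, allowing us to subtract each implant's own background. Activation should not bleach a durable melanin-like polymer much within a day, and a day allows little dilution by division. Matched depth keeps illumination comparable.

Finally, the tail vein sends our cells through the lungs, liver and spleen, where many will stay. That reduces both signals without changing their ratio. It does mean that the plain implant could lie close to background, making our denominator noisy.

We should therefore expect a stronger pigment signal in the interferon-gamma plus LPS implant, roughly three times that in the plain implant after background subtraction, probably concentrated near the edges where cells enter. We should integrate over each whole implant and compare the pair within each mouse. If the plain implant is indistinguishable from background, we report the difference and a lower bound on the ratio.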